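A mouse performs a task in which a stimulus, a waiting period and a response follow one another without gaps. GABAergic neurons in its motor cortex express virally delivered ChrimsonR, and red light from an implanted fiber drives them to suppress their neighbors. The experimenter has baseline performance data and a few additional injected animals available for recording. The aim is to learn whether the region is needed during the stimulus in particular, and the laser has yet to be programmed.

Start with a single pulse. It excites inhibitory cells, and neighboring neurons fall quiet for a time T. At rate f, pulses arrive 1/f apart, so unbroken silence requires roughly f ≥ 1/T.

Estimating T from opsin closure and GABA-A decay gives a few tens of milliseconds, hence about 40 Hz. But T belongs to the whole circuit, which can recover far more slowly. If T is around 100 ms, 10 Hz suffices.

Now let R be the recovery time after the train. An illuminated epoch of length E disturbs the region for E + R. Once firing is abolished, extra pulses cannot reduce it further, but they can lengthen R. A deficit arising during the wait would then be blamed on the stimulus. It follows that the best rate is the lowest one that silences, which must be measured.

1. Begin at 10 Hz with 2 ms, 635 nm pulses, at 2 mW from the patch cable tip.
2. Record from awake mice matched to the cohort in expression time, with the fiber ending 200–300 µm above the electrode tip.
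3. At 5, 10, 20 and 40 Hz, collect about 20 repeats of a 4 s baseline, a train of length E and several seconds of recovery.
4. For suppressed units, compute S = 1 − (train firing rate / baseline firing rate). Measure R, rebound and spiking between pulses.
5. Take the lowest f with S near 1 and R much shorter than the next epoch. Raise f if spikes escape, and lower it if inhibition persists. If no rate works, change power or pulse width.
6. Interleave intertrial illumination, which should leave choices intact but cannot establish that R is short.

Because T depends on the circuit, repeat this for each region, starting at 20 Hz in the superior colliculus. These starting values rest on little evidence, so let your recordings decide.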